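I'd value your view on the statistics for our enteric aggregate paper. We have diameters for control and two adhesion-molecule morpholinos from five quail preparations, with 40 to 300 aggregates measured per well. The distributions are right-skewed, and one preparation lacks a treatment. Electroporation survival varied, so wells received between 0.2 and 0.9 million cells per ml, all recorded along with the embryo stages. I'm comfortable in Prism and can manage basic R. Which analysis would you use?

I'd fit a linear mixed model to log diameter, with preparation as the biological replicate. Logging should handle the skew, and the model keeps the preparation that lacks a treatment.

In R, with one row per aggregate and a unique ID for each well, load lmerTest and fit lmer(log(diameter) ~ treatment + splines::ns(density, 2) + (1|prep) + (1|prep:treatment) + (1|well)). Drop the well term if you have only one well per treatment in each preparation. Then use emmeans to compare each morpholino with control, with Dunnett adjustment and Kenward-Roger degrees of freedom. Check the residuals, and report ratios of geometric means with 95% confidence intervals.

Density is my main concern, because a 4.5-fold range can change aggregate size by itself. In overnight rotation cultures, enteric aggregates tend to be similar in size up to roughly 0.5 million cells per ml and smaller above that, hence the spline. Poor survival could therefore make a morpholino's aggregates larger than those of dense controls, masking an adhesion defect. Your curve may differ, so plot well means against density, coloured by treatment. Report the model with and without that term, since survival may itself depend on the morpholino. If the treatments barely overlap in density, no analysis will separate the two effects, and you'll need controls seeded at matching densities. The preparation term already absorbs stage, provided it was shared within each preparation.

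Prism is a good alternative, particularly if R struggles with the fit. Average the log diameters per well, then per treatment within each preparation, and run its repeated measures mixed-effects analysis with Dunnett's test, leaving the missing value blank. You lose the density adjustment, but should get close to the unadjusted R result.

For the figure, show individual aggregates faintly on a log axis, overlaid with geometric means joined by preparation. State that n is five, or four for the incomplete treatment.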